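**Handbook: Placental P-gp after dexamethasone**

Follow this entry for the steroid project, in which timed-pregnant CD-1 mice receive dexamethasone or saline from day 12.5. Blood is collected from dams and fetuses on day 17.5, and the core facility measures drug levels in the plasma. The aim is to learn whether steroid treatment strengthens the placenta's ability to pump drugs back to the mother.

1. Infuse paclitaxel to a plateau. It is broad and lipid-soluble, whereas digoxin, the usual brain probe, is narrow and permeates poorly. Digoxin likely sidesteps P-gp through gap junctions linking the placenta's two syncytial layers, hiding changes.
2. Run equilibrium dialysis on dam and fetal plasma from both treatments, because altered protein binding can mimic altered pumping.
3. Report the fetal-to-dam ratio multiplied by the fetal-to-dam ratio of free fractions, since only free drug crosses.
4. Include inhibitor-treated dams to check sensitivity, as the size rule is provisional.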